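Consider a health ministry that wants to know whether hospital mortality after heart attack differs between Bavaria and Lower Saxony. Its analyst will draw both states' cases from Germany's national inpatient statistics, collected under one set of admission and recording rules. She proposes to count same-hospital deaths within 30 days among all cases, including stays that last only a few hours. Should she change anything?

Remember when counting all inpatients gets us into trouble: one system includes emergency department deaths before admission and the other leaves them out. That happens when we set German heart attack data against U.S. data.

Now look at her source. Both states report under the same German rules, so they capture early deaths alike. Neither gains an advantage from missing patients, and removing same-day stays would needlessly discard over a quarter of the deaths. She should keep those short stays, divide deaths by cases, standardize for age and sex, and compare the states as planned.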